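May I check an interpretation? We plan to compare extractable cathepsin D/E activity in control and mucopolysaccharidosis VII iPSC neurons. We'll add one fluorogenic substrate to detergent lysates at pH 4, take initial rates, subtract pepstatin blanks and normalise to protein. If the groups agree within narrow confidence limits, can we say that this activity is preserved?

A normal result from a lone reporter can mislead when other cargoes reach the same machinery by other paths, since it may simply avoid the faulty one. That may be why living MPS VII neurons can degrade EGFR normally yet retain the lipid-raft receptor CAR until given replacement enzyme.

For that to happen, though, there must be a journey, with uptake and sorting steps at which cargoes can part company. Your detergent dissolves the compartments, and substrate meets protease directly in solution. There is no alternative route left unsampled, and extractable activity is exactly what you are asking about.

Run it with the one substrate and your planned blanks. Close agreement would support reporting that extractable cathepsin D/E activity is preserved.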